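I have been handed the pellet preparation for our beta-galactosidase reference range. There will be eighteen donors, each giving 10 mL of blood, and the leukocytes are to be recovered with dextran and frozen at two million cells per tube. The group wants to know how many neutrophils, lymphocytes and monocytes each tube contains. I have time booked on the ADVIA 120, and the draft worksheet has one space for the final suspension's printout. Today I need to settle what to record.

That printout can give me cell number, but I cannot trust its cell types. The ADVIA recognises neutrophils by myeloperoxidase, and they shed some during even a careful dextran preparation. The paler ones will be called monocytes, whether or not a flag appears.

I will first run each donor's untouched blood and keep that as the donor record. After a gentle, consistently timed isolation, I will read the total from the baso channel, which relies on nuclear features and is unaffected. At five million cells per mL, for instance, I would dispense 0.4 mL per tube.

For composition I will book flow cytometry with lineage markers, since a cytospin count is rather imprecise for scarce monocytes. Each fraction times two million gives the number per tube, and the worksheet needs a column naming the method.

I know of no established misclassification rate, so I cannot simply correct the printout. I will look for a leftward neutrophil shift in my own peroxidase plots. Enzyme activity will be expressed per leukocyte, because residual red cells dominate the protein.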